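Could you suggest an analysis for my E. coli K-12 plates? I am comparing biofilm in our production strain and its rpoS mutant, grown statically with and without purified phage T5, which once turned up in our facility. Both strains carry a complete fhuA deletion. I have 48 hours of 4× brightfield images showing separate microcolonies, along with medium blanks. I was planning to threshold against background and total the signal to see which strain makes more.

Go ahead with that plan. Widespread lysis would change my advice, since it can drive matrix-poor cells into bulky clumps that inflate their score, and you would need an infected matrix-null strain to calibrate their removal. But FhuA is the T5 receptor, and neither strain has it, so the phage will not lyse them. Invert the images, subtract the blank background, choose one threshold for all wells, and sum the intensity within the mask. Keep the large colonies, inspect several overlays, and compare the strains across independent cultures.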